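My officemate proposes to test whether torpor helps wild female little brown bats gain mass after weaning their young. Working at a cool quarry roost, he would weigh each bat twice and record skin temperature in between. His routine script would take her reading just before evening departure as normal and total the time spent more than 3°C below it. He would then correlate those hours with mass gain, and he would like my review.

The script could rank the bats wrongly. At cool sites, some wild little brown bat mothers that have finished nursing read cold for days or until departure, so their cutoffs drop and cold stretches escape counting.

He should plot each record and accept a baseline only among warm readings, above about 32°C. The 80th percentile is an option, but it too falls in persistently cold animals. Bats lacking a warm baseline need a tag check and a flag. I would approve the correlation once it is run with and without them, alongside daily minimum skin temperature.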